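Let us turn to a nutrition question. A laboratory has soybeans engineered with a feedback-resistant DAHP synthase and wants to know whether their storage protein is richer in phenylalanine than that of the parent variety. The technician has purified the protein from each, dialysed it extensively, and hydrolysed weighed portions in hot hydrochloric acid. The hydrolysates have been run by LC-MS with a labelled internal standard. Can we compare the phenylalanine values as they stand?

Yes, we can, and I want you to see why. There is a real danger when you measure free phenylalanine in plants with this kind of enzyme. They can build up arogenate, a precursor that becomes phenylalanine with even slight acidity. In a crude tissue extract, you would separate the phases at pH 10, keep the sample alkaline, and resolve the two compounds on the column, since arogenate also produces phenylalanine ions in the spectrometer.

Now ask what actually went into the acid here. It was purified, dialysed protein. Arogenate is a small, soluble metabolite, and it is not built into proteins. Whatever the seeds contained was removed before hydrolysis, along with their free phenylalanine. The phenylalanine in these vials was released from peptide bonds, and that is exactly what we set out to measure.

So proceed in the ordinary way. Take the ratio of the phenylalanine peak to the internal standard, read the amount from the calibration curve, correct for dilution, and divide by the protein mass. Then compare the varieties across biological replicates.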